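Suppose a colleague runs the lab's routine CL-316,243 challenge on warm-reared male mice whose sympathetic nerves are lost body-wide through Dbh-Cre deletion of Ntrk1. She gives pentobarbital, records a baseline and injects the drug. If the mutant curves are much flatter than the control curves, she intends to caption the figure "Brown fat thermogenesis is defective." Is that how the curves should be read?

The caption goes beyond the data. These mutants can give flat curves under pentobarbital even when their brown fat tests normal, and much of the difference depends on being anesthetized. She should repeat the challenge awake, in individual cages at 33 °C, with 90 minutes of acclimation, saline and then 1 mg/kg CL, comparing weight-adjusted responses 40–180 minutes after saline. That can erase most of the difference, but her males may retain some, which still wouldn't implicate the fat. She should withhold the caption unless isolated brown adipocytes also show a weak respiratory response.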